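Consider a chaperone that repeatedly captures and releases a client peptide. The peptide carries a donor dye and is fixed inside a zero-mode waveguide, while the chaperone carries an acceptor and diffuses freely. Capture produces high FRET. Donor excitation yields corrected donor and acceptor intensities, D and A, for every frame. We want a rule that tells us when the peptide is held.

Let D0 be this peptide's unbound donor plateau. Chaperone stuck to the walls contributes acceptor signal S, even under donor-only excitation.

A free peptide thus gives D = D0 and A = S. Its apparent efficiency, S/(S + D0), can falsely cross a binding cutoff.

Capture instead gives D = D0 − d and A = S + a, where d and a are the FRET-induced changes.

Therefore A × (D − D0)² is approximately zero when free and (S + a)d² when held. Threshold this product once per trace, since brightness differs between wells. Practical validation is sparse, so inspect events for opposing steps.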